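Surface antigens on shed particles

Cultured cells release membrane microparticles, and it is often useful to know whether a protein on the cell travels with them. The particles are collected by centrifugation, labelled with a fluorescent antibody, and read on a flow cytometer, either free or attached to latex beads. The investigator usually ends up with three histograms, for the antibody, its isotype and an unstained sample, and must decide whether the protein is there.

These histograms cannot decide it, because antibodies can stick to particles lacking their target more than isotypes do. Apply the same antibody to equal amounts of identically processed microparticles from cells confirmed to lack the antigen. Subtract their fluorescence, and claim detection only if the remainder consistently exceeds the variation among negative preparations.

With latex, also test each antibody on blocked, particle-free beads, since laboratories differ on whether blocking works. If background persists, try staining and washing before coupling. Either order still requires the antigen-negative particles.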